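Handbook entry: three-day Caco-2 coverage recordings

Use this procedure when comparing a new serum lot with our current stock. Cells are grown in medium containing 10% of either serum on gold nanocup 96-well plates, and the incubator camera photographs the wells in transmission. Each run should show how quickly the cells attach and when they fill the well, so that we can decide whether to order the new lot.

1. Coat wells and blanks with 50 µL of sterile polyethyleneimine (PEI), 100 µg/mL, for two hours at 37°C. This step matters most. The sensor sees only closely attached material, and PEI usually secures more than serum on bare gold, poly-L-lysine or collagen IV does.
2. Keep a few uncoated wells for each lot. PEI's advantage is not universal among labs, and it could conceal differences between sera, so check both.
3. Wash twice with sterile water, since unbound PEI harms cells.
4. Equilibrate in the appropriate warm medium and record a baseline, because film and serum both shift refractive index.
5. Replace with 100 µL of matching medium holding 20,000 cells. Using 10,000 or fewer leaves too little signal.
6. Photograph every 15 minutes for 72 hours, when a plateau is expected.
7. In the channel most sensitive to sucrose standards, subtract mean cell-free background from each pixel to isolate the cells' contribution. Plot area and amplitude.
8. Verify flat blanks and confirm coverage with crystal violet. Tight junctions need a separate test.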